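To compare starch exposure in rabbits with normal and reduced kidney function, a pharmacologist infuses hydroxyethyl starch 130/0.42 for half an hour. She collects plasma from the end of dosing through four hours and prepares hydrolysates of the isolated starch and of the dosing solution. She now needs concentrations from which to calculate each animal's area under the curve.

Quantify every sample, including the first, by o-toluidine against dosing-solution standards. This counts all glucose units, whereas enzymes count only unsubstituted ones.

Of 100 infused units, 58 are unsubstituted. If cleavage and clearance leave n per 100, enzymatic calibration reports n/58 of the true concentration. Thus o-toluidine reads 58/n times higher, or about 1.2 times if n is 48.

Because removal operates during dosing, expect most of this gap immediately, remaining around 15–30% through four hours. That expectation comes from pigs, so verify it by running both assays in each rabbit group.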